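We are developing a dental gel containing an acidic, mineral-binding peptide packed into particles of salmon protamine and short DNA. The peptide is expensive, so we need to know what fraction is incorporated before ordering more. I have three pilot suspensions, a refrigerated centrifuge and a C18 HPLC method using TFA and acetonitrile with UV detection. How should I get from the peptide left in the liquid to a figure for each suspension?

Ordinarily you would calibrate with peptide in water, but those standards may lose material inside the HPLC. Acidic peptide can be held over to the next run, even after a high-acetonitrile gradient, while leftover protamine reduces this loss in your samples. The flattened calibration would make incorporation look worse than it is.

First remove the particles, because extra protamine could alter binding. Try two spins of two hours at 21,000 g and 4 °C, transferring the liquid between them. Prepare at least four standard levels in independent duplicates. Then add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and every supernatant. The solutions must remain clear, and protamine must elute apart from your peptide.

Evidence for this 75 µg/mL addition is limited to one peptide and instrument. Test yours by running the strongest standard spiked and unspiked, with a protamine-only blank after each. The blank after the spiked one should be essentially free of peptide. Otherwise, try a larger addition.

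Using pre-spike concentrations, report 100 × (1 − free/applied).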